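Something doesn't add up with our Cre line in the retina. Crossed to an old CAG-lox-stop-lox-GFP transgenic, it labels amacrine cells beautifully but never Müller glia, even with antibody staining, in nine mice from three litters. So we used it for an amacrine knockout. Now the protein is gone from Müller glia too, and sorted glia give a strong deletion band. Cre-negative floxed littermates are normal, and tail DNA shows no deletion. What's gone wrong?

Most likely your Cre is active in Müller glia or their progenitors, and the reporter missed it. Older random-insertion CAG transgenes are often silent in particular cell types, so even recombined cells make no GFP. Floxed alleles also differ in sensitivity, and weak Cre expression may delete your gene while sparing the reporter. Clean tails argue against germline deletion.

1. Cross to Ai9 or Ai14 and co-stain for Sox9 or glutamine synthetase. Labeled glia would confirm broader activity. Check around P0 and in adults: radial columns suggest progenitor recombination, while later, isolated labeling suggests expression in the glia themselves.
2. For a quicker answer, sort glia from your existing GFP cross and PCR across the stop cassette. Excision without GFP means silencing, while an intact cassette suggests an insensitive reporter.
3. Check your sorts for amacrine markers and quantify deletion by qPCR or ddPCR. Contamination can give a strong band, although it wouldn't explain the lost protein.

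For now, treat the mice as a combined amacrine and glial knockout, and check other retinal cell types. To isolate the amacrine contribution, consider Ptf1a-Cre (which also targets horizontal cells), a subtype driver such as ChAT-Cre, or AAV-Cre with a neuronal promoter (which also reaches ganglion cells). Glast-CreER would show what glial loss alone does.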